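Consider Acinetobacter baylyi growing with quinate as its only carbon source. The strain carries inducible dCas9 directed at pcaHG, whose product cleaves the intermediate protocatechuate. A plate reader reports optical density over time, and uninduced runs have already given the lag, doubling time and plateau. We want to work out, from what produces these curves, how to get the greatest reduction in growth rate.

Add inducer in early exponential growth on quinate, with more than three doublings left. Two constraints lead to this window.

First, OD sums over cells, so the observed growth rate is μ = Σ fᵢμᵢ, where fᵢ is the biomass fraction growing at rate μᵢ. Knockdown varies even among genetically identical cells. If repression begins during lag, strongly repressed cells may barely start growing, leaving weakly repressed ones to dominate the sum. Establishing growth first can lower the minimum rate nearly twofold. This explanation is unproven, and the benefit needs checking for each target.

Second, repression leaves existing enzyme in place. If synthesis stops entirely, a stable enzyme falls to 1/2ⁿ of its starting level after n doublings, or one-eighth after three. The doublings available are n = log2(plateau OD / induction OD), using blank-corrected readings. We therefore require n > 3, although very stable proteins can need more than six.

The procedure follows from these constraints.

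1. Wash an uninduced exponential preculture, dilute to OD600 0.1 in quinate medium, and dispense 180 µL per well. Include a non-targeting strain, and wells induced at inoculation to test the timing.
2. Read every 15 minutes until ln(OD) rises linearly. Calculate n from plate readings only, since cuvette values differ.
3. Add 20 µL of tenfold inducer, or water for uninduced wells.
4. Continue for at least 24 hours in total, expecting little response for one or two doublings.
5. Calculate μ as the slope of ln(blank-corrected OD) against time in short sliding windows. A single fit would average away the delayed slowdown.
6. Compare the post-induction minimum with the pre-induction rate and the induced non-targeting strain at similar density, since quinate exhaustion also lowers μ.
7. Check that a carbon source bypassing the block, such as succinate, rescues growth. If neither timing slows growth, try stronger dCas9 expression.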